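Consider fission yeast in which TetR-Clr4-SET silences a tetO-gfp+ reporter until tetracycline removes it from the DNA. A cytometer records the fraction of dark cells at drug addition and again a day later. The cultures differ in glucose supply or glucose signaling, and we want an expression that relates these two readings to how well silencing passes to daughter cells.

Let w(s) be the fraction of cells starting dark in chromatin state s, and p(s) their chance of staying dark. Assuming equal growth and no new silencing,

final/initial = Σw(s)p(s) / Σw(s).

Dividing removes the total but keeps the mixture of states, so the ratio can change while p stays identical. Limited evidence indicates that git3Δ and low glucose, unlike epe1Δ, weaken starting silencing here despite increasing native boundary spreading. Therefore, overlay full pre-tetracycline distributions against wild type. If they match, compare ratios at equal doublings. Otherwise, report defective initial silencing and leave inheritance unresolved.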